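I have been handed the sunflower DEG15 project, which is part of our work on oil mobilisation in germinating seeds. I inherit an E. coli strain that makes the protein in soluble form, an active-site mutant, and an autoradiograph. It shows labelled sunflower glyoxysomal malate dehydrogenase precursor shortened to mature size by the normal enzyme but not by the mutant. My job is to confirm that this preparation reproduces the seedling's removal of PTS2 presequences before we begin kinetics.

What does the film really tell me? The mutant lane ties the cut to DEG15. But watermelon DEG15 can act as a general protease, and this precursor's junction is so readily attacked that even an unrelated enzyme cuts it correctly. I have no reason to assume sunflower is different. I could spend months measuring the kinetics of the wrong activity.

So I need radiolabelled thiolase and glyoxysomal citrate synthase precursors, and I am fixing my rule now. Both must become clean mature-sized bands, with none in the negative controls. If only malate dehydrogenase shifts, the preparation fails.

I will translate all three and pellet aggregates at 50,000 × g for 20 minutes. The enzyme must be made that day and checked on a gel, as it tends to degrade in the cold room and size exclusion offers no lasting cure.

Each reaction gets 10 µL of substrate and 10 µL of enzyme, with either 2 mM calcium plus calmodulin or 2.5 mM EDTA/EGTA. I will run three-hour and overnight incubations at 30°C. Calcium favours the processing dimer, so less product with chelators would encourage me. Buffer, the mutant and mature markers go on every gel. Separately, I will follow 0.13% β-casein with enzyme at 30°C at 0, 4 and 24 hours to look for general digestion.

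These conditions are unproven, and the evidence comes from just one bacterial expression system. I should try to get dimer from plant tissue, which would show whether my substrates can be cleaved and how much conversion to demand.

I must also tell the group that our soluble protein may never pass, perhaps because it folds incompletely, whatever calcium and calmodulin I add. Then the kinetics wait, and I put the sunflower gene, targeting signal intact, into a deg15 knockout plant. There I can trust blots of both thiolase and malate dehydrogenase maturation. If nothing is restored, I will check that the DEG15 protein accumulates before calling it inactive.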